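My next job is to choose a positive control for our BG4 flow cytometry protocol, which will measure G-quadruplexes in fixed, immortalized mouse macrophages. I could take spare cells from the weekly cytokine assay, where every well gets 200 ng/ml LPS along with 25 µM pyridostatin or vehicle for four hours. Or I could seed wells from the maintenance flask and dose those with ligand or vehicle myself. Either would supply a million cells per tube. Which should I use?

The spare cells would save work, but they come with a second treatment, and I would be assuming that it leaves my marker alone. That is a large assumption for something that keeps forming and disappearing. Fixation catches only what exists at the end. If the treatments together cut off the supply of new structures, a stabilizer could act early and leave nothing extra to see.

For me, the structures are quadruplexes and the extra treatment is LPS. I couldn't work out the direction from first principles, but in this line LPS added with or before pyridostatin can remove the BG4 increase, and with simultaneous addition the loss shows by flow as well as by microscopy. The suggested reason is that transcription stops and less single-stranded DNA is available to fold, though that is unsettled. Co-treatment still suppresses cytokines, which would make it especially misleading. I would see that the drug had worked, see overlapping histograms, and blame a perfectly good staining protocol.

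So I'll seed from the flask and leave LPS out. One set gets 25 µM pyridostatin for four hours, and the other gets matched vehicle. I'll fix and stain them together, acquire them at identical settings, and divide the treated mean by the vehicle mean. If that ratio stays above one across three independent experiments, this unstimulated pair becomes our control.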